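A fixed malaria parasite glows throughout when stained with QUMA-1. In human cells this dye picks out four-stranded RNA, but much of the parasite's glow disappears when DNA is digested. Total brightness thus exaggerates the RNA structures.

Rat fat stromal cells offer a second example. Several markers used to recognise myelin-forming cells are already present before any attempt to reprogram them, so staining exaggerates conversion. Each test earned its name in one material and meets additional targets in another.

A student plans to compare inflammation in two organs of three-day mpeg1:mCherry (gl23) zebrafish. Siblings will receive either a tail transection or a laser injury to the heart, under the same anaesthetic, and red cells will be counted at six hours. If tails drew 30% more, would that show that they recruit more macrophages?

The comparison assumes that a lone marker means the same thing in two places, although its unintended targets may be commoner in one. Here the reporter corresponds to the dye, and neutrophils to the parasite's DNA. Red neutrophils make up about 14% of labelled cells at six-hour tail wounds when gl23 is combined with mpx:GFP (i114), but only about 2% at injured hearts. The tail's apparent lead could therefore consist largely of neutrophils.

No fixed discount is safe, since even at tails the overlap drops to about 2% with colour-swapped lines. The student should cross in i114, check bleed-through in single-transgenic siblings, and score cells with both colours throughout their cytoplasm as neutrophils. The organs can then be compared on red-only counts, with the double-positive fraction reported for each.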